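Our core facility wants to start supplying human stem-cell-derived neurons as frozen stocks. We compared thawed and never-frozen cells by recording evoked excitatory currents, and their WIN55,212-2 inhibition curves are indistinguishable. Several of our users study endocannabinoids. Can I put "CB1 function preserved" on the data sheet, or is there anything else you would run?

Test 2-AG and THC first. High-efficacy WIN can retain its entire curve despite badly impaired CB1 signaling, probably because it needs few receptors.

In both preparations, apply the endogenous agonist 2-AG at roughly 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), then compare fitted EC50s and maxima. Weaker responses to both after thawing indicate reduced CB1 function.

Findings vary between labs, so run WIN alongside to check whether it misses anything in your cells.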